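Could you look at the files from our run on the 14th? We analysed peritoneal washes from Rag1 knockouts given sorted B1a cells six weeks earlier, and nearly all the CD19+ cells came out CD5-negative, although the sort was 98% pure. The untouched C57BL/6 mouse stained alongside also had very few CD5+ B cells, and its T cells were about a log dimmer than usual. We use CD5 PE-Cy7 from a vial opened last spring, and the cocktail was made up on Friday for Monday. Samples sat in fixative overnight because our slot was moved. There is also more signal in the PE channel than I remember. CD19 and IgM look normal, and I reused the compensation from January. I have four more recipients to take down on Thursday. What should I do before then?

I can't see the files here, but my best bet is degraded PE-Cy7. Dim T cells in the untouched control point to the stain, and extra PE signal is typical of tandem breakdown. An old vial, a weekend in cocktail and overnight fixation all encourage it, and CD5 on B1a cells is dim enough to disappear. Your transferred cells may be fine.

Before Thursday, stain wild-type peritoneal cells with the old vial and a new or borrowed CD5, ideally on APC. Run half of each fresh and half after overnight fixation, including CD5-only tubes to check PE leakage. If the old vial fails fresh, replace it. If it only fails fixed, blame fixation. If it passes both, suspect the stored cocktail or instrument settings.

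On Thursday, use titrated new antibody, mix the cocktail that morning and keep it dark. Make fresh compensation controls with the same vials and treatment, and include a CD5 FMO and a wild-type mouse. If you must fix, use 1 to 2% formaldehyde for 15 to 20 minutes, then wash and refrigerate in buffer. If the control still lacks clear B1a cells in your test, postpone, as the recipients can wait a week.

Recompensating won't restore the lost signal, but the CD19 and IgM data from the 14th should still show engraftment. Once the control stains properly, any remaining CD5-negative B1 cells may be real, as B1a grafts can become mixed through CD5 loss or contaminant outgrowth. This varies between labs, so check by counting both subsets in each recipient.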